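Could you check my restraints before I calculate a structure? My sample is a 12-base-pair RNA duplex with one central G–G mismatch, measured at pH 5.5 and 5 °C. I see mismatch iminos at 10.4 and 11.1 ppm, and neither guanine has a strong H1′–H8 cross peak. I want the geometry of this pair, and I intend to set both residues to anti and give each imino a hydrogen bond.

Hold those restraints and begin with a Hoogsteen pair alternating between syn–anti and anti–syn. Exchange broadening can make a syn NOE look weak, and your cold, acidic buffer can keep an unbonded imino visible. Bond the anti guanine's imino and amino groups to its partner's O6 and N7, leaving the syn imino exposed.

Next, substitute N1-methylguanosine at one mismatch position to trap a single orientation, and record an aromatic carbon–proton correlation spectrum. Expect the syn C8 about 4 ppm downfield of anti values. Trust the analogue only if the syn imino disappears and the rest scarcely shift.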